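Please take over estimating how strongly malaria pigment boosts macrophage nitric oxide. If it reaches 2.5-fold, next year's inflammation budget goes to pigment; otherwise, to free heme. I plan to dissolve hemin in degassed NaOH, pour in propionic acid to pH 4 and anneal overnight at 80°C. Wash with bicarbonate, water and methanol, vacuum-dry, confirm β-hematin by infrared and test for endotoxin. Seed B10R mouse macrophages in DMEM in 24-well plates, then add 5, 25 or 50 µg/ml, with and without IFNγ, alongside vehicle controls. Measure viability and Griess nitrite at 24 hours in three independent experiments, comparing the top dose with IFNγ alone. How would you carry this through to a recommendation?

Because the budget turns on an absolute fold change, the preparation has to match malaria pigment in potency as well as chemistry. Residual heme, propionate and methanol could each affect macrophages, but your washes and drying should remove most of them. Endotoxin would synergize strongly with IFNγ, and you already test for it. DMEM supplies ample arginine, while the viability measurement should reveal substantial toxicity.

The precipitation and drying steps are less innocent. Pouring in acid causes rapid precipitation, which can give crystals of different size and order from those a parasite grows, and vacuum-drying can pack them into persistent clumps. Infrared confirms the iron-carboxylate linkage but says little about either property. Macrophages respond to the surface they contact and the particles they ingest, so 50 µg/ml of clumps may be a very different dose from the same mass of submicron crystals. Native pigment also carries lipids and proteins that can alter the response. Three experiments could thus agree closely on a number peculiar to your preparation, on either side of 2.5.

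Pigment also absorbs near the Griess wavelength of 540 nm. Particles transferred with the medium could inflate apparent nitrite most at the top dose, which decides the budget. Your pigment wells without IFNγ should expose substantial carryover, however, so this needs no additional arm.

I would keep the design with two changes. First, disperse the pigment by standardized sonication and check crystal size and clumping by electron microscopy before dosing. Second, run parasite-derived hemozoin alongside it at matched heme content, with the same endotoxin test. Recommend pigment if both clearly reach 2.5-fold over IFNγ alone with preserved viability, and free heme under your rule if both clearly fall short. If they disagree, give the native material priority. I am fairly sure preparation could shift the result enough to matter, but unsure in which direction.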